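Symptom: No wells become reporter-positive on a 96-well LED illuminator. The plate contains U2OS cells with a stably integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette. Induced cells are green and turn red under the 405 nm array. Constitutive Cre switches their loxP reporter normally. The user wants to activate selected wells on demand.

Reclone the switch as Cre-PhoCl-ERT2-ERT2, with full-length Cre and its N-terminus free. One cleavage then detaches both cytoplasmic anchors. The flanked protein needs two, which may be why it can turn red without recombining. Retain the second ERT2, since a lone copy leaks badly. Restrict the remaining leak by inducing for just 24 hours, starting at 2-10 nM doxycycline, then wash and illuminate promptly. Support for this layout is limited, so compare reporter switching in lit and shielded wells after five to six days.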